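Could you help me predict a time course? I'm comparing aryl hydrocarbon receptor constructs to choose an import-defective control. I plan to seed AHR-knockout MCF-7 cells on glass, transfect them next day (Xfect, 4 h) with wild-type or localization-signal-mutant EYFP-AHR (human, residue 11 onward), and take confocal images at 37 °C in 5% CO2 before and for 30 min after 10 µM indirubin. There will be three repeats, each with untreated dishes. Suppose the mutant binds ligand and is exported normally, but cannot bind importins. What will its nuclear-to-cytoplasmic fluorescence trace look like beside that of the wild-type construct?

The nuclear-to-cytoplasmic ratio reflects the balance of import and export. Starting at residue 11 preserves AHR's bipartite localization signal, which lies at roughly residues 13–39, so your wild-type construct should shuttle at rest and be imported much faster once indirubin binds. Indirubin is a potent agonist, and 10 µM should be ample.

Could the mutant get in without binding importins? It would have to diffuse through the pores or ride in on a partner. The fusion is roughly 120 kDa before counting its Hsp90 complex, so passive entry over 30 minutes should be negligible. Its dimerization partner, ARNT, is already nuclear and normally meets AHR after import, which makes it an unlikely carrier. Ligand binding therefore has little opportunity to trap the mutant in the nucleus, and normal export will have kept its starting level low.

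**The mutant should give a low, essentially flat trace that overlaps its untreated control**, with dark nuclei against fluorescent cytoplasm throughout. The wild type will probably start somewhat higher because of basal shuttling, begin rising within minutes, and show clear nuclear accumulation by 15–30 minutes, likely passing a ratio of 1, while its untreated dishes stay level. The gap between the two constructs will widen over the recording, making the mutant a suitable import-defective control.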